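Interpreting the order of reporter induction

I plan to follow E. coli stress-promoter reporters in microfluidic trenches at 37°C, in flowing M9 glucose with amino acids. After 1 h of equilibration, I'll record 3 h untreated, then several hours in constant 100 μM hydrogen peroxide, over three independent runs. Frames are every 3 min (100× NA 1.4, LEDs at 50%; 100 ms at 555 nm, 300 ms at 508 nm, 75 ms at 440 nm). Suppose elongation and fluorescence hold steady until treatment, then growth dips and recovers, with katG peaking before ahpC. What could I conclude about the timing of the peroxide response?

Before any peroxide arrives, a cell in your trenches has spent four hours in warm, fresh medium and received about 60 rounds of illumination, each totalling just under half a second. That light can generate reactive oxygen species, but to explain your result it would have to stress the cell appreciably. You would then expect slowing elongation or drifting reporter levels during the baseline. Both hold steady, and growth later recovers under the same illumination, so light is unlikely to matter much.

When you switch the medium, peroxide enters the cell and oxidises OxyR within seconds to a minute or so of arrival. Growth slows, scavenging enzymes accumulate, and internal peroxide falls. Flow keeps replenishing the supply, so recovery reflects adaptation. A cell deep in a trench is also shielded by its neighbours and can see much less than 100 μM. That affects its response, but shouldn't create a consistent difference between promoters when you compare equivalent positions.

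Meanwhile, the cell's new reporter protein takes minutes to mature, and slower growth means less dilution. Both shift the fluorescence peak relative to transcription. With the same fluorescent protein on both promoters and similar growth dips, these effects are largely shared and are unlikely to manufacture a gap of several frames. You would only need a separate maturation correction if the two used different proteins. Calculating production rates from fluorescence and cell growth handles the dilution.

You could conclude that peroxide causes a transient growth inhibition followed by adaptation during continued exposure, and that katG reporter expression peaks earlier than ahpC, at your 3 min resolution. This fits an early katG pulse and a more sustained ahpC response. Describe it as an order of peaks, since OxyR may switch both promoters on almost together, and note that fluorescence lags the underlying transcription.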